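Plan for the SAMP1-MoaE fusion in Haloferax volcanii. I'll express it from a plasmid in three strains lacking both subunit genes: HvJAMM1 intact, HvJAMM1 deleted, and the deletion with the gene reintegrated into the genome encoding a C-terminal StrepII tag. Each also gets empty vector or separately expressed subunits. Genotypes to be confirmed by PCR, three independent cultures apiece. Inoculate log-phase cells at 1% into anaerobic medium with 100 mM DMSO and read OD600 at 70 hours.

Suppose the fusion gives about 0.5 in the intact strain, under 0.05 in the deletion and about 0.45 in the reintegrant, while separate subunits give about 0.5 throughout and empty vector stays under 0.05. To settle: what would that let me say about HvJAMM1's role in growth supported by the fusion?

On its face, the pattern says that the fusion needs HvJAMM1 to support anaerobic growth on DMSO. Deleting the protease cuts the final OD600 more than tenfold, to the empty-vector level, and returning the gene restores it.

The reintegrated protease carries a C-terminal StrepII tag, which could in principle impair folding or activity. That would matter if rescue failed, since I could not then distinguish a damaged enzyme from an unrelated defect in the deletion strain. Here the reintegrant reaches 0.45 against 0.5, roughly 90% of the intact strain's density, so the tagged enzyme supplies enough activity. Any impairment would weaken rescue and could not explain its appearance. The central comparison, intact versus deleted, involves no tagged protease at all.

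The separate subunits give about 0.5 in every background, so cells lacking HvJAMM1 can still respire DMSO when the two proteins are supplied unjoined. The empty vector confirms that growth depends on the introduced genes.

The first reading stands: HvJAMM1 is required for fusion-supported growth under these conditions and is dispensable when SAMP1 and MoaE are made separately. This is strong genetic evidence that it cleaves the fusion, freeing SAMP1's C-terminal diglycine for sulfur transfer in making the molybdenum cofactor that DMSO reductase needs.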